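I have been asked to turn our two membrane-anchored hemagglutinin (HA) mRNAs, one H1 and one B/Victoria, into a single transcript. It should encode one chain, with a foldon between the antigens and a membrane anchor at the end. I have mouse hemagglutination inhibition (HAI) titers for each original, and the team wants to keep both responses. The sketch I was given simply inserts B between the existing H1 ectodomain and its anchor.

I need to reverse that sketch: signal peptide, B HA, foldon with glycine-rich linkers, H1, then the anchor. An upstream antigen can lower B titers, and I cannot count on foldons, long linkers or anchoring to prevent it. H1 tolerates being downstream, so B gets the front, and any later additions belong behind the HAs. The evidence is limited to mice and one B strain, so I will confirm full-length expression and compare HAI against both strains with our separate mRNAs.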